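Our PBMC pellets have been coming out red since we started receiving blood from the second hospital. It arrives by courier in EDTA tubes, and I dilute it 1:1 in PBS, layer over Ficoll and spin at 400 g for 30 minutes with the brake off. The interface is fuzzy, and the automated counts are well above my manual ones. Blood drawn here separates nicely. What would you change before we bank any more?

I'd change the transport first. Old or chilled blood is the likeliest cause, because red cells and granulocytes stop separating cleanly. Your automated counter is probably including the red cells.

1. Check draw times and put a temperature logger in the box. Aim for 18 to 25°C, with no cold packs or refrigeration before pickup, and processing within eight hours.
2. Bring blood, PBS and Ficoll to room temperature before layering. This helps chilled blood but won't reverse ageing.
3. If pellets remain red, treat with ACK for three to five minutes and wash twice. Granulocytes survive this and can suppress T cell responses, so check CD66b or CD15 by flow and deplete before freezing if needed.
4. Count nucleated cells with AO/PI, or manually with Türk's solution.

To separate delay from temperature, split a local EDTA draw. Process one part immediately, and hold the others at room temperature and 4°C for the usual transit time. If all separate well, check the hospital's tubes and handling.

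If delivery can't be faster, use CPT tubes spun at the hospital within two hours, or have them isolate and freeze on site.

Flag the vials already banked and thaw a couple to check recovery and function, as they probably contain fewer PBMCs than labelled.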